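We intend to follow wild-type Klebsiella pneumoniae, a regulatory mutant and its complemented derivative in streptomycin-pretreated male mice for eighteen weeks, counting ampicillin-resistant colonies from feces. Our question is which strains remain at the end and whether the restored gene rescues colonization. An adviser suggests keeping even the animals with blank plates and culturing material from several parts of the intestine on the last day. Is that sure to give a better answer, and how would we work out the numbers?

Yes, it gives a better measure of final colonization, and in this model it recovers bacteria that feces miss. Derivatives of one strain can remain internally for two to three months after fecal detection ends. Without gut cultures, you can call a resident mutant eliminated or overlook rescue.

Consider where a count comes from. A sample weighing m grams, with C CFU per gram, is suspended in V mL and diluted D-fold. Plating v mL gives an expected count of N = Cmv/(VD). Therefore C = NVD/(mv), and the nominal detection limit, one colony without dilution, is L = V/(mv).

That C belongs only to the material sampled. Inferring gut load from feces assumes that the two agree, and this can fail once feces turn negative. A fecal-negative complemented mutant can match wild type in proximal intestine and colon at roughly 10 to 100 times the fecal L. Local reservoirs, intermittent shedding and undersized fecal samples are untested explanations. Whichever applies, you need to measure C at each site.

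1. Keep every mouse to week eighteen, continuing fecal cultures. Necropsy gives only one time point, so it must be shared by all groups.

2. Collect and weigh proximal intestine, ileum, cecum and colon contents separately, because a mutant can persist mainly in the lower gut.

3. Suspend, dilute and plate each on your fecal medium, such as LB agar with 100 µg/mL ampicillin, and confirm colony identity. If resistance is plasmid-borne, also plate for a chromosomal marker.

4. Calculate C and L for each sample, and the fraction of mice positive for each segment. Very low loads can still escape, so record blank samples as undetected at that site and limit.

5. Compare the complemented strain with both other strains, site by site.

Take the advice, and report rescue separately for gut load, location and shedding duration.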